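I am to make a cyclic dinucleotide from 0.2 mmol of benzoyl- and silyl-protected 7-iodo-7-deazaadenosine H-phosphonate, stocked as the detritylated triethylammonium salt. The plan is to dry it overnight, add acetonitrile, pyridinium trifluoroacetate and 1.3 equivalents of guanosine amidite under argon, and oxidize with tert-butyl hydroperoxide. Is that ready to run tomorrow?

This is the usual procedure with its opening cut off as redundant. But removing a step removes its side effects too, and later steps may depend on them.

Without the detritylation, I'd be putting the untouched salt into acetonitrile, where it may hardly dissolve. I'd get poor coupling, suspect the activator, and waste more material on a larger dose or on ethylthiotetrazole, neither of which helps.

So the acid and pyridine go back in, trityl or no trityl, to get the H-phosphonate dissolved. I'll use 2.4 mL of dichloromethane, 36 µL of water and 2.4 mL of 6% dichloroacetic acid in dichloromethane for 10 minutes, then 0.29 mL of pyridine. I'll evaporate and co-evaporate three times with dry acetonitrile, with no workup. The pyridinium trifluoroacetate can go, since residual pyridinium dichloroacetate probably does its job. I'll add the amidite only after seeing the residue dissolve in 0.5 mL of acetonitrile.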